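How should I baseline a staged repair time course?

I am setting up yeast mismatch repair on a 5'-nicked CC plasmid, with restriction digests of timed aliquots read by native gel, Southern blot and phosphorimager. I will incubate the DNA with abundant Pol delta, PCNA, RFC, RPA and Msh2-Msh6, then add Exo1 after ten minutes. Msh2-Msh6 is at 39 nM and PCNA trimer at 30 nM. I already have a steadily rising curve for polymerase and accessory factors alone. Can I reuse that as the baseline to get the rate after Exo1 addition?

You need a different baseline, taken from a parallel reaction that contains Msh2-Msh6 and receives buffer in place of Exo1.

Your existing curve reflects Pol delta displacing the nicked strand through the mispair. Msh2-Msh6 shuts most of that down by interacting with PCNA, whether or not it can bind the mispair. Your tube should therefore stay nearly flat until Exo1 arrives. Subtracting the rising curve would produce negative early values and could create a false lag or lower the apparent rate.

Here is how I would run it.

1. Work out Msh2-Msh6 divided by PCNA trimer. At 39/30, or 1.3, expect almost complete suppression. Lower ratios leave more displacement. The figure comes from particular conditions with purified yeast proteins, so check it with a titration across your full time range.

2. Prepare the polymerase mix with and without Msh2-Msh6. Have Msh2-Msh6 present before synthesis starts, since suppression will not erase product already made.

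3. At ten minutes, split each mix and add Exo1 or buffer. This gives four curves. About 1 fmol Exo1 per 10 µL is a sensible start.

4. Use a probe that detects both digestion fragments. Displacement slows the fragment carrying the flap and leaves its partner normal, so probing only the partner would hide the distinction. Quantify total cut DNA and mature product separately.

5. At each time, subtract mature product in the Msh2-Msh6 plus buffer sample from that in the Msh2-Msh6 plus Exo1 sample. Fit the early linear part of the difference.

6. Include a nuclease-free tube with PCNA in excess over Msh2-Msh6. Renewed accumulation shows that the flat baseline reflects suppression and that the polymerase works.

Keep the old curve as a displacement control. Its height need not match the complete reaction, and there is no need to reduce Pol delta to get rid of it.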